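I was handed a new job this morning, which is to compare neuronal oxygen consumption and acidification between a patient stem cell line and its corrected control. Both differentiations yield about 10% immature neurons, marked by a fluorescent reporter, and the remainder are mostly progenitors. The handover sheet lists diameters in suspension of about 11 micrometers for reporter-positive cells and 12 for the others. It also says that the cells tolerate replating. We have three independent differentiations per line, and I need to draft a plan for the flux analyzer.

Most people would start by purifying the neurons, and that is my instinct too. Is there any reason to skip that work?

There can be with overnight cultures of adult rat dorsal root ganglia. Those are also about 10% neurons, yet the other cells can add very little to either oxygen use or acidification, probably because the neurons dwarf them. With that material, I would wash the loosely attached neurons from sister wells soon after plating and measure what remained before deciding to purify.

But my diameters are 11 and 12 micrometers. These neurons have no size advantage, so a tenth of the cells means roughly a tenth of the cytoplasm, or a little less. I have every reason to expect the progenitors to contribute heavily to both rates. Purification is the right call, and I will go ahead with it.

1. I will gently dissociate a patient culture and a control culture on the same day, then sort live reporter-positive cells with identical settings.

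2. I will rerun a little of each sorted sample to check purity and viability.

3. I will use spare cells to find a seeding density that gives rates comfortably above background.

4. I will seed both lines on one coated assay plate, leave cell-free wells for background correction, and give both the same recovery time.

5. I will record oxygen consumption and acidification at baseline and after identical injections.

6. I will fix the wells, count nuclei in the measured area, and stain for a neuronal marker. Stray progenitors can divide during recovery, so purity must still be high and similar in both lines.

7. I will normalize to cell number and repeat with the remaining differentiations, treating each matched pair as one replicate.

My next task is to book the sorter.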